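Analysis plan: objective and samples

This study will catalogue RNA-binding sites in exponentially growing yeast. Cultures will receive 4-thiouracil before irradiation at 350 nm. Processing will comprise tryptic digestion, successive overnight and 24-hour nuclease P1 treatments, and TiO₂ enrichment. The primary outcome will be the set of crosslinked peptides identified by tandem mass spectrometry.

Searches will specify both +306.0253 Da (4-thio-UMP − H₂S) and +385.9916 Da (the same plus HPO₃). Although P1 generates monophosphates, the two-phosphate form is the commonest identification in such samples, and a monophosphate-only search would overlook it. The additional phosphate resides predominantly on the nucleotide, through an undetermined mechanism. Because the overall improvement in yield has yet to be quantified, a parallel search will omit +385.9916 Da, with both filtered to a 1% false discovery rate. The final analysis will include that mass if it supplies additional matches with persuasive fragment coverage.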